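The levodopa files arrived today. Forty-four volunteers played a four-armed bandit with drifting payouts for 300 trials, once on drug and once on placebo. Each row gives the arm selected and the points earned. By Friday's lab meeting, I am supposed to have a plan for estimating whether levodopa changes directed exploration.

My priority is separating exploration from perseveration lasting several trials. Both concern recently played arms, so with only a previous-choice term, simultaneous declines could cancel.

Each arm therefore gets a trace, zeroed per session and updated every trial by H ← H + α(1[selected] − H). I'll use P ∝ exp[β(μ + φU + ρH)], where μ is the Kalman estimate and U counts distinct rivals played since that arm's last selection (0–3). Levodopa may shift β, φ, ρ and α hierarchically, with φ my target. Evidence for masking is limited, so I'll report that shift with and without the trace, trying Kalman uncertainty too.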